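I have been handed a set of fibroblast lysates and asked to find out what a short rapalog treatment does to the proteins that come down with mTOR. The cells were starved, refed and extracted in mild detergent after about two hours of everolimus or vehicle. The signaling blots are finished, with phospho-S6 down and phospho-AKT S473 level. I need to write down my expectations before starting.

My instinct says Raptor down, Rictor steady. But that selectivity describes signaling, and I will be measuring what stays attached through extraction. Everolimus can reduce Rictor recovery this early while sparing phospho-AKT, just as ATP-site inhibitors can suppress phospho-AKT while barely affecting recovery.

So I predict that both partners fall. I will divide each by precipitated mTOR, then by the matching vehicle ratio, across at least four biological replicates. The evidence is narrow, so I will check with a reciprocal IP. Lower Rictor would mean less recoverable association, without proving separation inside cells.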